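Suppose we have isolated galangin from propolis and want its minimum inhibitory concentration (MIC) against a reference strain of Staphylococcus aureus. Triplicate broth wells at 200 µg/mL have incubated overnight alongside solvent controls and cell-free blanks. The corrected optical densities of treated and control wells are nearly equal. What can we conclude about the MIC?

Each reading sums contributions from cells, medium and compound. Subtracting the matching blank isolates the cells, so percent inhibition at concentration c is

I(c) = 100 × [1 − (test − compound blank)/(solvent control − medium blank)].

We know that I(200) is near zero. To deduce "MIC > 200," we need the additional premise that I never falls as c rises. Some flavonols violate it: at two to four times the MIC, growth may be merely delayed and catch up by morning. Thus I(200) sets no upper limit on I(32), and our MIC is undetermined.

The design follows. An inhibitory window may span just one dilution, so steps must be twofold. Its position is unknown, and some flavonols need high doses, so the series should cover about 8–512 µg/mL at constant solvent. No well predicts those beneath it, so all must be read. The MIC is the smallest c that reproducibly prevents growth, reported with any larger c that permits it.

Evidence for reversal is limited and laboratories disagree, so check any apparent window by repeating the series with hourly readings for 24 hours.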